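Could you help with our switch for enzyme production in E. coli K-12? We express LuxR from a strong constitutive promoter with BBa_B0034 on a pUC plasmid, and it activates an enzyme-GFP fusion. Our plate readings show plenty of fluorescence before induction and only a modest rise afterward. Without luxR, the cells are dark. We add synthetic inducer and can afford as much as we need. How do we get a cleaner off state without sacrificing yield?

Cut LuxR translation about a hundredfold by replacing its ribosome-binding site with BBa_B0033, leaving translation of the fusion strong. Your construct probably makes so much activator that it drives transcription without inducer. That surplus can also depress induced output, so although weakening LuxR sounds bad for yield, expect much less background and possibly more product. The first cost is a higher half-maximal inducer concentration, which you can cover by adding more. The evidence comes from the related activator BjaR, so check by running full dose responses on both plasmids.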